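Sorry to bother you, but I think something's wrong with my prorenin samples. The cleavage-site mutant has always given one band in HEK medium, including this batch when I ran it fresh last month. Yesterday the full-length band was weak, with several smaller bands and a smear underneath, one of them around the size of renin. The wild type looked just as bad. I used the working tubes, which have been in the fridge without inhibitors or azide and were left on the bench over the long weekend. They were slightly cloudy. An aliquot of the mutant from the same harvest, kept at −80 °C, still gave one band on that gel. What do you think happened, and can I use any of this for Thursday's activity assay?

Your working tubes almost certainly grew microbes over the warm weekend, and their proteases degraded the protein. That explains the cloudiness, the smear and the equal damage to wild type and mutant. The intact frozen aliquot shows that the harvest was fine. The renin-sized band doesn't mean the mutation failed, since other proteases can remove the prosegment at nearby sites.

Don't use either working tube on Thursday. Partial digestion can both activate and destroy prorenin, and filtering or adding inhibitors won't undo that.

1. Use the mutant stored at −80 °C, preferably an unthawed aliquot. Thaw it quickly and use it promptly, since prolonged chilling can partly activate prorenin.

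2. Check frozen wild type on a blot beforehand. If you have none, collect fresh medium from expressing cells for 24 to 48 hours, or transfect today if there's time. Otherwise, postpone the comparison.

3. Assay each with and without your usual activation step, alongside mock medium. Untreated samples should show little activity, which is a useful check that they're intact.

For future harvests, spin, filter through a low-binding 0.22 µm membrane and freeze single-use aliquots. Azide at 0.02% is fine for tubes reserved for blots, but keep protease inhibitors out of activity samples unless you know they're compatible.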